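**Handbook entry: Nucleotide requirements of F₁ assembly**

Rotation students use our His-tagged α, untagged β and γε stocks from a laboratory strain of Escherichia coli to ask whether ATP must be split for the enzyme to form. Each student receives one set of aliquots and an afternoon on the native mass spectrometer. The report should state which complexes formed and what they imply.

1. Prepare parallel mixtures with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Testing AMP-PNP alone can falsely suggest that hydrolysis is required.
2. Measure them identically, retaining their nucleotide and magnesium, because dilution dissociates the complexes.
3. Locate α₃β₃γε with ATP first, then seek it in every other sample. The final αβ pair appears the most sensitive to ligand differences, so AMP-PNP may leave you nearly 30% short in mass.
4. Treat full rings with ADP as evidence that binding suffices. Other labs report mixed outcomes, so confirm the pattern with our stocks.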